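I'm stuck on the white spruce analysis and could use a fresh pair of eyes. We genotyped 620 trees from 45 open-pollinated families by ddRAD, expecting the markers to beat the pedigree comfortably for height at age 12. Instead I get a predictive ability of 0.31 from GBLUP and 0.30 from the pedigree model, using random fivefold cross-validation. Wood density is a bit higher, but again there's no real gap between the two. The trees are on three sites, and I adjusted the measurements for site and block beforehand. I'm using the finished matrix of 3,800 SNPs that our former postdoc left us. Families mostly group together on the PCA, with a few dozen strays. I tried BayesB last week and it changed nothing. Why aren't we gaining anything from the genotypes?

My best bet is that little is wrong, and this design gives markers only a small advantage. Random folds leave about 11 siblings of each tree in training, so both models estimate family means well. GBLUP has to win within families, and 14 half-sibs per family with 3,800 SNPs across a 20 Gb genome gives it little to work with. Ties are common in conifers, and BayesB can't supply the missing information.

I would still audit the inherited matrix, because ddRAD suffers from missing calls, undercalled heterozygotes and collapsed paralogues. If gaps were filled with family means, the markers would partly just repeat the pedigree. Find the original VCF and check that half-sib relationships average near 0.25. Much lower values suggest noisy calls or heavy filling with overall means. In that case, refilter to about eight reads per call, remove loci with excessive depth or heterozygosity above about 0.6, and reimpute without family labels, for example with random forest or the much faster EM in rrBLUP. Try minimum call rates of both 80% and 30%, since gappy loci can still carry relationship information. With many gaps, these methods can predict better than means even when their R² on masked calls is near zero. The gain is uncertain in spruce, so choose the filter and imputer by cross-validated prediction of each trait against a mean-filled baseline.

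The strays come next. Check each tree's relationship to its supposed siblings, which is more telling than the PCA. Seed or planting errors should favour GBLUP, but swapped DNA samples hurt only GBLUP and could cancel a small gain. Look for clustering by plate, correct what you can trace, and rerun both models without the rest.

The most useful single test is to correlate predictions with phenotypes within families, using identical folds repeated ten times, before and after cleaning. If GBLUP pulls ahead afterwards, the data were the problem. If it stays near zero with sound relationships, you have reached the design's limit.

In that case, report the tie and use the markers to correct the pedigree and improve heritability estimates. If you have measured but ungenotyped siblings, add them through single-step GBLUP. I'd spend any new money on more trees per family, ideally full-sibs, before more markers.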